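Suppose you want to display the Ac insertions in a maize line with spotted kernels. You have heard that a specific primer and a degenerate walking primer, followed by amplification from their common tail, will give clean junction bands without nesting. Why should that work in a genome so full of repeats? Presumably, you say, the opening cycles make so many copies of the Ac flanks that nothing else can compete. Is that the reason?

It could be, but the reason isn't settled. What happens is clear: you get discrete, real junctions, and products with a walker at both ends don't take over. A likely explanation is that very few molecules in the walker mixture fit any particular site. A junction needs that inefficient event once, whereas background needs it twice. Since your enrichment idea is also possible, take care over both the specific primer and the cooler cycles.

Make your outward Ac primer anneal at 72°C, and give it a 19-base 5' tail. Each walker gets that tail, ten degenerate positions and a closing six-base palindrome. Try several individually at 0.3–0.5 µM, with 0.2 µM Ac primer and 30–40 ng DNA. Anneal at 72°C for about twenty linear cycles, then at 55–65°C for just one to three. Dilute 20- to 30-fold and run 23–29 cycles with 0.4 µM tail primer, annealing and extending at 70–72°C.

For your spotted line, carry single-primer controls through both rounds. When bands require both primers, clone a few, confirm that Ac sequence continues past the primer into a flank, and carry on without ligation or nesting.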